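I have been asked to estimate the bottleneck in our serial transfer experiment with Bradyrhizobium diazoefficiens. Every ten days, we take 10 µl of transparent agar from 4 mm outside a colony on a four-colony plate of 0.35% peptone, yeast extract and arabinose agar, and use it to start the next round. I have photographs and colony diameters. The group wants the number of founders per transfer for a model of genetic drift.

The sample comes from just ahead of swimming cells, where transparent agar can hold about 10⁷ CFU/ml. That gives me roughly 10⁵ founders in 0.01 ml. Extrapolating a steep decline from an assumed turbidity threshold would give 10³, making the bottleneck look 100 times tighter and exaggerating drift. My figure is only a guide from one strain, so I will check it. I will disperse 100 µl from that position in 900 µl of diluent, plate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, and calculate founders as 0.01 × colonies/(0.02 × dilution).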